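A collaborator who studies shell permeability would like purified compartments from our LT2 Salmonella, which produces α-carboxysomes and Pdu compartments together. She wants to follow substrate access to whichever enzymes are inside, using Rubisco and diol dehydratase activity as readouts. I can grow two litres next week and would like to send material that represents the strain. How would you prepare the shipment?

Most people would make one big Pdu preparation and send it as mixed compartments. From this strain, she would receive dehydratase activity with no detectable Rubisco activity, and might blame an impermeable shell. A carboxysome preparation has the reverse gap, although its particles are similar in size and both samples contain carboxysome shell proteins.

Give one litre to each standard purification, keeping both protocols unaltered. Check both enzymes in each product on an equal protein basis. Ship two tubes, labelled by procedure, with all four readings.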